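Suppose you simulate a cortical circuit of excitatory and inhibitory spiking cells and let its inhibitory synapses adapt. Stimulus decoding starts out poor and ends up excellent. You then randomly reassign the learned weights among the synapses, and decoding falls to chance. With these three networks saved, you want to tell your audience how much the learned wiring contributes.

Notice that your scrambled circuit does worse than one that learned nothing. That suggests damage. Cells receiving strong excitation have probably lost the inhibition that was fitted to them. Whether good decoding requires learning remains open.

So build a fourth circuit. Take fresh weights from the starting distribution, and scale up inhibition until the ratio of inhibitory to excitatory strength equals its value after training. Strength means average charge per spike. With conductances, estimate it as average peak conductance times decay constant times the magnitude of the driving force at rest. Keep your stimuli, and leave learning off.

Now compare firing rates, interval variability, correlations and the variance in the leading components across circuits. If the fourth misses the trained regime, tune its ratio using those statistics.

Fit each circuit its own decoder, test on unseen trials, and repeat over seeds. Divide the trained circuit's lead over the fourth by its lead over the original. That is the share balance leaves unexplained, and it can be almost nothing. Evidence beyond easy classification is thin, so raise the difficulty and look again.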